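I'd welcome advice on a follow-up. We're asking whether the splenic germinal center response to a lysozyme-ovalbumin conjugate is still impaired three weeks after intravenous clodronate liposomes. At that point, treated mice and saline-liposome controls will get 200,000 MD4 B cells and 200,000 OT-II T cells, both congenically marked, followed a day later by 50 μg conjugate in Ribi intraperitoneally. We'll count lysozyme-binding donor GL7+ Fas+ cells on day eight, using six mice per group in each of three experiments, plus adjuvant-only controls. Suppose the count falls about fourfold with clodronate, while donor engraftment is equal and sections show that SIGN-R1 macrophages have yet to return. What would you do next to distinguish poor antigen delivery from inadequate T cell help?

If this follow-up ended up misleading you, the likeliest reason would be that the two explanations are linked. Poor antigen delivery to dendritic cells or B cells can itself reduce T follicular helper (Tfh) numbers, and a small germinal center sustains fewer Tfh cells. Equal engraftment and adjuvant-only controls cannot reveal that order of events. By day eight this ambiguity is likely, so you need earlier measurements and a rescue.

You could also be misled if the defect were peculiar to the transgenic cells. MD4 affinity is very high and both precursor frequencies are unnatural. But both groups receive the same cells, and these features should tend to buffer shortages of antigen or help. They could change the effect's size in a polyclonal response, but are unlikely to manufacture a fourfold deficit, so I would keep the model.

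I would next inject fluorescent conjugate in the same Ribi formulation and measure uptake by donor B cells and dendritic cells at roughly 4 and 24 hours, along with MD4 CD86 and CCR7 induction. Compare fluorescence per cell, since percent positive could saturate, and examine follicular antigen deposition in sections over the following days. Then measure OT-II division and CXCR5-high, PD-1-high, Bcl6-positive cell numbers on days three to five.

Alongside that, give both groups either extra lysozyme-ovalbumin or a separate boost to help, such as ovalbumin targeted to dendritic cells through DCIR2, and check that the boost actually restores Tfh numbers. Reduced early B cell uptake, with a gap that persists despite restored help, points to delivery. Normal uptake and activation, fewer early Tfh cells, and closure of the gap by the boost point to inadequate help. Rescue by extra conjugate alone is ambiguous because it feeds both pathways, so interpret it together with the early measurements.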